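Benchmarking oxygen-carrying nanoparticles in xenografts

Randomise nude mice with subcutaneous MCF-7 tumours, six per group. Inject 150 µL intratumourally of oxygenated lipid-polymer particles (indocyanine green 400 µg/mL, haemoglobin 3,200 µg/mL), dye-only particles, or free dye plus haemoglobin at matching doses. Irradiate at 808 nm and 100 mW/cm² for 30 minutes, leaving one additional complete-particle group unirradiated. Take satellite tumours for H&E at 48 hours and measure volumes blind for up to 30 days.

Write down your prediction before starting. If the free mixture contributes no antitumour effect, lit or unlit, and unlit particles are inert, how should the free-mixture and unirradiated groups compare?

With both injections assumed inactive, your comparison comes down to illuminated versus unilluminated tumour. Treating light alone as harmless relies on the tissue absorbing weakly and shedding heat adequately. That can fail in pigmented tumours, but MCF-7 under nude mouse skin has little pigment that absorbs at 808 nm. Your total of 180 J/cm² arrives slowly, at about a third of the usual skin exposure limit. I would roughly expect tissue absorption to add a few degrees at most, short of the sustained 42–43°C needed for damage. Injected dye could add heat, but your premise already excludes an antitumour effect from it.

Near-infrared light can also alter cell metabolism and blood flow. However, a single session would have to change growth for weeks to separate these groups, which seems unlikely. The 150 µL injection may disrupt some tissue, but both groups receive it.

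I would predict that the free-mixture and unirradiated groups will be indistinguishable within normal variation, with similar progressive growth over 30 days. At 48 hours, both should show largely viable tumour on H&E, with comparable needle-track damage and background necrosis.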